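When does a hole in fluorescent gelatin mean that a cancer cell digested it? Not always, I learn. Glioblastoma cells depleted of the kinase Pyk2 can tear the coating, probably by pulling harder, and software scores the tears as digestion.

So a poorly anchored layer can be moved by force, and the movement mistaken for biology.

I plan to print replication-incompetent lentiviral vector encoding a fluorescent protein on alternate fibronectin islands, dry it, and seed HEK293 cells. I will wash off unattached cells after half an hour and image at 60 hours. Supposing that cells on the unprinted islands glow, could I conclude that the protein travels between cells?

My layer also meets a force before anyone inspects it, so its final position may record handling. Dried vector and barely attached cells are my gelatin, and the wash supplies the pull. Tears inflate digestion; relocated vector or cells would inflate apparent protein transfer. I couldn't draw that conclusion.

On these arrays, rinsing either before seeding or after attachment can raise cross-contamination, whereas vector left alone mostly stays where printed. The observation is qualitative, and nobody has established what moves. Unlike tears, stray expression may have no telltale edge, so prevention matters. I'll add cells to the unrinsed array, allow 30 minutes at room temperature, and incubate without changing the medium. Because occasional cells relocate anyway, I'll also run a matched array with a reporter known to stay inside cells, and ask whether my protein exceeds that background.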